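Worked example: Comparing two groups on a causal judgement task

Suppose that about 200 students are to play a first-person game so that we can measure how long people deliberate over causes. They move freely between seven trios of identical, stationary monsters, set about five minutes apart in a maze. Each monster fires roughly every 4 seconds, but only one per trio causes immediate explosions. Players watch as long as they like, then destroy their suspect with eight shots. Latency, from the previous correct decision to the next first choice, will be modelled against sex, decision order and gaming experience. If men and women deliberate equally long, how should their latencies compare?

I need to look at what the clock includes. It starts at the previous correct decision, so it runs while the player finds a way through the maze, reaches the next trio, watches and chooses. Only the last part is deliberation.

How large is each part? Travel takes about 300 seconds. Each monster fires every 4 seconds or so, and the explosions are immediate, so a handful of firing cycles should usually be enough. I would guess roughly 10 to 40 seconds of watching. That makes about nine tenths of the latency travel. A difference of just 10% in travel time would add 30 seconds, about as much as the whole deliberation.

Is a sex difference of that size likely? Men, on average, tend to move through unfamiliar virtual mazes faster, and in student samples they usually have more practice with first-person controls. The distributions overlap widely, but with free movement, wrong turns and hesitant steering accumulate over five minutes. I find a gap of tens of seconds quite plausible, and 200 players with repeated measurements could well detect it.

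I wonder whether the gaming covariate rescues the comparison. It should shrink the gap, but reported experience is a crude measure of steering and wayfinding skill, and even a small remainder is large beside the watching time. Decision order accounts for shared practice effects, without removing a persistent group difference.

So I would expect women to show longer latencies on average, perhaps by tens of seconds, even though both sexes deliberate equally long. Reading that as more careful causal judgement would be a mistake. I would start the clock when the trio first comes into view and stop it at the first shot, logging travel separately, or place players directly at each viewing point. Those times should be about equal.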